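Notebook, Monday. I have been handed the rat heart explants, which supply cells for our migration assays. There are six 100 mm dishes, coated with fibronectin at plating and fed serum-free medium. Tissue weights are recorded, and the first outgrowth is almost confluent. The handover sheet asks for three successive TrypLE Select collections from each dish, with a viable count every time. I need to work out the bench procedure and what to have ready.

My first thought is to lift, rinse and feed. But that assumes the second wave of cells will find the same surface as the first. TrypLE is a protease, and about seven minutes may be enough to remove the fibronectin. I have no serum to replace it, and I cannot count on matrix left by the cells either. I could get a good first count and very little afterward from tissue that is still releasing cells.

So the essential thing is to put fibronectin back whenever the explants stay in culture. I will do the following.

1. I will remove the medium and rinse with calcium- and magnesium-free saline.
2. I will add 1× TrypLE Select at 37°C until the outgrowth lifts, stopping by seven or eight minutes.
3. I will dilute and collect the cells, then rinse off the remaining enzyme without loosening the tissue.
4. I will cover each dish and its explants with 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C.
5. I will exchange that for complete serum-free medium and return the dishes to the incubator.
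6. I will collect again near confluence, provisionally in a week.

That takes 50 µg per dish, or 300 µg per round. Adding 10 µg/mL fibronectin to the fresh medium is an alternative to the soak.

Between collections, I want to see flattened cells advancing outward. If I find clumps beside the tissue and bare plastic beyond, I will suspect adhesion before calling the explants spent.

Coating loss is an inference from limited human work, and it may depend on the setup. With the next few rats, I will divide tissue by mass among plain feeding, recoating and supplemented medium, then compare viable cells per milligram and second-to-first harvest ratios. I will wait for those counts before promising later yields.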